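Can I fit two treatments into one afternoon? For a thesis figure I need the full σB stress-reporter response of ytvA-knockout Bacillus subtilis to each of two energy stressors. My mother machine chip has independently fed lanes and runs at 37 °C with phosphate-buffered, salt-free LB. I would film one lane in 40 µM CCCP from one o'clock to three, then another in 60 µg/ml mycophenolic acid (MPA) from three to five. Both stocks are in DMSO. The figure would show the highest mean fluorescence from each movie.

You will need the night as well. With this strain and setup, the MPA signal is only halfway up after about three hours, and it remains high once it has risen. CCCP is around tenfold quicker, reaching half-maximum inside 30 minutes before peaking and declining. The highest value in your MPA movie would simply tell you where you stopped filming, and the bar would be less than half its proper height.

Make the first session a pilot, with the lanes running simultaneously.

Beforehand, time a dye front from the switch to the cells. Slow feeds of about 1.5 µl/min can lose close to an hour in the tubing. Subtract that delay from every timestamp. Load the chip early enough for exponential growth to become established, allowing 10–12 stress-free hours.

Next, start CCCP, MPA and matching DMSO controls together. Collect a frame every 10 minutes for no less than 10 hours. Include an always-on fluorescent reporter and measure cell elongation.

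In the analysis, throw out lineages that die or become crowded, since they create spurious individual peaks. Average the remainder. Should both drug lanes stay flat, look into dosing and delivery.

Take the CCCP value from its early peak. For MPA, find where the average levels off, extending the recording if necessary. A reasonable first attempt, though not a validated cutoff, is to average four to six frames once (signal − baseline)/(maximum − baseline) holds above 0.9.

Slower growth dilutes fluorescent protein less, so correct for that if elongation drops or the always-on signal climbs. Run ΔrsbP cells too. They lack the energy-stress route to σB, so whatever increase they show has a different origin.

Repeat the pilot whenever you change dose, strain or medium. For this figure, plot the CCCP peak beside the MPA plateau and label each bar with its time since drug arrival.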